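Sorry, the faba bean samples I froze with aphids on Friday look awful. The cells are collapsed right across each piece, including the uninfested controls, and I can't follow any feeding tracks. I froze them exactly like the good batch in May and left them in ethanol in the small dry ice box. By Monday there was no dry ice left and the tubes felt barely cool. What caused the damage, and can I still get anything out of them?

Most likely, the samples warmed up before the ethanol had replaced the ice. Ice crystals would have grown and then melted, leaving damaged cells to collapse in strong ethanol. The matching damage in the controls rules out the aphids, and your May batch suggests the freezing method is fine.

The collapse won't reverse, but I'd spend an afternoon on two or three pieces before discarding them:

- Rehydrate through 70, 50 and 30% ethanol, about 15 minutes each, then stain with acid fuchsin and clear. Sheaths are tougher than the surrounding cells and may still show.
- If they do, you may get probe counts and rough direction towards veins. I wouldn't trust exact tip positions, callose or forisome state.
- If the thinnest, best pieces show nothing, repeat the experiment.

Next time, keep the tubes in a −80 °C freezer approved for ethanol over the weekend. Otherwise, bury them in about 10 kg of dry ice in a thick, vented box, or freeze early in the week so you can top it up daily. After two to three days, move them to −20 °C overnight and warm gradually.

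Include a spare uninfested piece and process it first. If that collapses despite staying cold, check for thawing during transfer and use fresh, fully prechilled ethanol.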